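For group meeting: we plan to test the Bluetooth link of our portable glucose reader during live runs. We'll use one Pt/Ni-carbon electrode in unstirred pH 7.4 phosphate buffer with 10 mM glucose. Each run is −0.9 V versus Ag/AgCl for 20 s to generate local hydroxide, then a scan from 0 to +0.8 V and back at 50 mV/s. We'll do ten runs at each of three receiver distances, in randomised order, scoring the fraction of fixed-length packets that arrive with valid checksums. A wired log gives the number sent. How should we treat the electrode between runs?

The electrode probably won't stay the same over thirty runs. The step at −0.9 V can leave hydrogen bubbles on the platinum, the nickel surface changes with cycling, and oxidation products can adsorb. In unstirred buffer, local glucose and pH may also fail to recover fully before the next run. All of that would matter if we were comparing glucose currents, so we should ask whether any of it can reach our packet score.

The most direct route is through the data. The current is digitised, placed in a packet and given a checksum calculated from whatever value it happens to have. A drifting or even clipped reading is therefore just as valid as a perfect one. Because packet length is fixed, a noisier trace takes no more airtime, and Bluetooth normally whitens the payload, so long strings of identical bits shouldn't fare differently either.

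Could the electrode change how many packets go out? It might if the firmware paused during an overload or a range change. However, the wired log tells us how many were actually sent, so an unsent packet won't be counted as lost. We just divide valid arrivals by that number for each run.

That leaves the power supply, since the potentiostat and radio presumably share a battery. A large cell current could conceivably pull down the voltage, but a small sensor electrode should draw a few milliamps at most, and only the change in that load between runs is at issue. A regulated supply should absorb it easily. Any slow trend, including ordinary battery discharge, will also be spread across the three distances by our randomised order.

We're confident that polishing, reconditioning or replacing the electrode would add nothing to this comparison, and handling it could shift the reader's antenna. We'll leave it in the same solution, give it no treatment between runs beyond the programmed step, and start each run once the receiver is in position.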